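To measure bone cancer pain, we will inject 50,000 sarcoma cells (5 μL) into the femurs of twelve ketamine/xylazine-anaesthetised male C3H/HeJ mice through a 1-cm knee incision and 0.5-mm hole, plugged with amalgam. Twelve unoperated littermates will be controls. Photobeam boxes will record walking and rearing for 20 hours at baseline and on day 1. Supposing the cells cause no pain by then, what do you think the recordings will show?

Photobeam boxes register reduced movement whatever its cause, and rearing in particular loads the hind limbs. One day after a knee incision and femoral drilling, mice will have substantial postoperative pain, possibly with lingering effects of anaesthesia. The unoperated littermates share none of this.

The injected mice will therefore probably walk less and rear markedly less than both their own baseline and the controls, even though the cells cause no pain. This design would mistake that surgical deficit for cancer pain. Add sham mice given the same anaesthesia, incision, hole and plug with cell-free vehicle, and record over the following two to three weeks, as the shams recover and tumours grow.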